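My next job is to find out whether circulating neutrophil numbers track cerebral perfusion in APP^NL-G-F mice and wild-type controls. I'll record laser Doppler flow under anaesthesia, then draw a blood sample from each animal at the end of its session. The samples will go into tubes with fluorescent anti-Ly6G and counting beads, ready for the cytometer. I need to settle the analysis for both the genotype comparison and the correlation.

The anti-Ly6G goes into a tube, so none reaches a mouse's circulation. Injected at 0.1 mg/kg, it raises cerebral flow in anaesthetised APP^NL-G-F mice, with no detected rise in wild-types, and can obscure some of the deficit. Labs disagree on that result, so if I were injecting it I'd check flow changes against vehicle in our model mice. Staining drawn blood cannot affect perfusion, though, and calls for no such control. I'll compare the genotypes' Doppler readings as they stand and plot them against neutrophil counts within each genotype.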